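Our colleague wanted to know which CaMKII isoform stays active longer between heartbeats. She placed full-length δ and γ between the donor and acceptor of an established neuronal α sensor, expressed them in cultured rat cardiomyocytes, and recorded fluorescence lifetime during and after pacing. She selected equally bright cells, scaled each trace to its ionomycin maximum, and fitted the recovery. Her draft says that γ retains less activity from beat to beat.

Matching brightness and scaling to a maximum are standard, but they only address signal size and leave any kinetic defect intact. CaMKII holds its activity when adjacent subunits phosphorylate one another. If the tags hinder γ assembly, its sensor should recover early whatever native γ does. The same design appears to disturb β in cell-line lysate, which justifies testing δ and γ without proving either faulty.

She should run fluorescence-detection size-exclusion chromatography on both, alongside singly tagged δ and γ. After two days of separate expression in HEK293 cells, she should sonicate in buffered saline, ultracentrifuge, and load each supernatant onto Superose 6 (excitation 475 nm, emission 507 nm). The key comparison is the peak area near the reference against the area eluting later, with a denaturing gel to rule out cleavage.

Excess small species would call for moving the tags or adding untagged subunits, followed by fresh sizing and pacing. If repair erases the difference, it was probably artefactual. Meanwhile, her draft should say that the sensors differ, possibly through assembly.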